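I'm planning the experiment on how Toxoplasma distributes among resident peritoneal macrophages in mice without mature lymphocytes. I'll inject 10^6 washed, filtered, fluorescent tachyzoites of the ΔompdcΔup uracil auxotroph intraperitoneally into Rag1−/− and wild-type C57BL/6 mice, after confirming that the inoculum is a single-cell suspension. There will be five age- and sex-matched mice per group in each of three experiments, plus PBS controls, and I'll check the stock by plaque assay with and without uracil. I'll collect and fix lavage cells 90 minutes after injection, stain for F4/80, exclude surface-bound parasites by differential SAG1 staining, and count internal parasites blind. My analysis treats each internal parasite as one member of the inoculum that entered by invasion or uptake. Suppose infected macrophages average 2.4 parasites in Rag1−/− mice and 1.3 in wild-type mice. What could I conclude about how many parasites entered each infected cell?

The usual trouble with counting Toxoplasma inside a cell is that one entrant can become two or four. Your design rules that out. What protects you is the timing, since a division cycle takes roughly six to eight hours and you fix at 90 minutes. Had you sampled days later, I would worry that host uracil might support some growth, which a negative plaque assay in unsupplemented medium would not exclude. Here even growth at full speed could not turn 1.3 into 2.4. You have also dealt with clumps by checking the suspension, and with attached parasites by differential SAG1 staining.

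So go ahead and count each internal parasite as one entrant, using the mouse as the unit of analysis. If the three experiments agree, roughly 1.8 times as many parasites entered each recovered infected macrophage in the knockouts, leaving aside any destroyed too quickly to be seen. The reason remains open. The knockouts lack antibody and have a different mix of peritoneal cells, so the same dose may supply more parasites per macrophage without those cells being any easier to enter.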